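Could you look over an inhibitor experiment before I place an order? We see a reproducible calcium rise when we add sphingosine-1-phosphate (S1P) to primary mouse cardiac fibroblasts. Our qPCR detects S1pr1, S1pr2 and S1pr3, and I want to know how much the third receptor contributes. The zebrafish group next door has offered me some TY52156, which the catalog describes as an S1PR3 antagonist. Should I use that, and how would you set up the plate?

Use the TY52156, with a concentration series centered near 1 µM. Its label becomes unreliable in zebrafish embryos, where 100 µM in the water appears to act on S1pr1, so your neighbors need to assign its target by rescuing overexpression of individual fish receptors. Your fibroblasts come from mice, and the established mammalian selectivity is the appropriate guide.

Serum-starve the cells and load the calcium indicator as usual. Pretreat replicate wells for 30 minutes with vehicle or 0.1, 0.3, 1, 3 or 10 µM antagonist, keeping DMSO constant. Then add an S1P concentration that gives about 80% of the maximal response. Include antagonist-only wells, and stimulate another treated set with ATP to check that calcium signaling in general remains intact.

Subtract the baseline, express each peak relative to the vehicle response, and repeat across independent cell isolations. A dose-dependent reduction that spares the ATP response supports an S1PR3 contribution. Some signal may remain through S1PR2. For publication, add the customary S1pr3 knockdown.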